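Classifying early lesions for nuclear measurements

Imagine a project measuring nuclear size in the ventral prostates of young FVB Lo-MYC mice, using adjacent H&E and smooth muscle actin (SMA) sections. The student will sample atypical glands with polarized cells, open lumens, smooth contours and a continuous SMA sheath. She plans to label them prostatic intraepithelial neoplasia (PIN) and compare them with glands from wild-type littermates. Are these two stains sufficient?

The two stains are sufficient, and the glands can be scored as PIN in the ordinary way.

Classification in Lo-MYC mice becomes difficult when cells bridge the lumen and the muscle sheath largely disappears. Such cribriform glands may show no visible invasion, so treating SMA loss as carcinoma risks overstating cancer. They call for a search for stromal extension, and for a basal cell stain before any diagnosis of unequivocal carcinoma.

The glands in this project have an unbroken sheath, together with preserved polarity, open lumens and smooth borders. Architecture and SMA agree that the atypical cells are confined to the gland, leaving nothing for keratin 5 or p63 to resolve.

The student should identify each atypical gland on H&E, locate it on the neighboring SMA section, and follow its border all the way around as part of routine selection. She should then label it PIN, measure its nuclei, and summarize the measurements by mouse for comparison with the wild-type littermates.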